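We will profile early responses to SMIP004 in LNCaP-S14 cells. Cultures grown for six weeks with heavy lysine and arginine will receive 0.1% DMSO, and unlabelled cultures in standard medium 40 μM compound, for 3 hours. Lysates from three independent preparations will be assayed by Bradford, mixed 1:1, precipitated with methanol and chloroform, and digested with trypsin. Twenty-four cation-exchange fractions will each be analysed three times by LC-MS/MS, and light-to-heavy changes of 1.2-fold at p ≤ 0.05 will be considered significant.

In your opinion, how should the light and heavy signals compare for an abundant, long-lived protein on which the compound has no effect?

The light and heavy forms of a peptide behave almost identically during fractionation and ionisation, so their signal ratio reflects how much of the protein each culture contributed. The main question is whether labelling or mixing could move that ratio appreciably without any action of the drug.

Incomplete labelling would leave light protein in the heavy culture and push ratios upward. However, at roughly two to three days per doubling, six weeks allows about 14 to 21 doublings, and five already replace about 97% of the original protein by dilution alone. Even a very long-lived protein will be labelled essentially to the purity of the amino acids supplied, typically 98 to 99%. The remainder shifts the ratio by only a few percent. Any conversion of arginine to proline would affect only proline-containing peptides, and an abundant protein offers many others from which to measure its ratio.

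Mixing by Bradford assay might be off by roughly 5 to 10% in a given preparation. That error is shared by every protein in the mixture, varies between the three preparations, and is removed by routine centring on the median ratio. Three hours of treatment is also too short to change the bulk composition of the cells enough to distort the basis for equal loading. Once the lysates are combined, losses during precipitation, digestion and cation exchange affect both forms alike.

Finally, an abundant protein yields many strong peptide pairs, making its ratio one of the most precisely measured in the experiment. None of these errors is likely to carry it past the 1.2-fold threshold.

The light and heavy signals should therefore be essentially equal, with a ratio close to 1:1 (log2 ratio near zero), and the protein should be scored as unchanged.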